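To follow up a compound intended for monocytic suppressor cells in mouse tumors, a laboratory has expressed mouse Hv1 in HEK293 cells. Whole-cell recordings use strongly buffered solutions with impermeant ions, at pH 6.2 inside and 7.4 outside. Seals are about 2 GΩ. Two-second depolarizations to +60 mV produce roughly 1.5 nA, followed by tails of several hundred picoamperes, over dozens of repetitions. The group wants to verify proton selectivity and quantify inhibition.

The choice of protocol follows from what contributes to a tail. Immediately after an activating pulse, the current is I = gH(V − EH) + gL·V, where gH is the open proton conductance and gL is a leak reversing near zero. At room temperature, EH = −59 mV × (outside pH − inside pH), or about −71 mV here.

Solving for zero current gives Vrev = EH·gH/(gH + gL). Reversal is therefore pulled toward zero when leak rivals the channel. This happens in freshly sorted monocytic suppressor cells, which often give under 100 pA and appear to tolerate long steps poorly. They call for individually leak-corrected ramps, with identity established through pH response and a reference blocker.

Here, gH is about 1,500 pA/131 mV, or 11 nS, while gL is 0.5 nS. Even uncorrected, leak moves reversal by only about 3 mV. The cells also withstand repeated pulses, so ordinary steps and tails are appropriate.

1. Hold at −80 mV, compensate series resistance, and record a family of two-second steps, allowing recovery between them.
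2. Give a fixed activating pulse, then return to voltages bracketing the expected reversal. Keep the pulse modest, because large currents deplete internal protons.
3. Subtract linear leak, plot tail amplitude against voltage, and interpolate the zero crossing.
4. Repeat at bath pH 6.8 and 6.2. The predicted reversals are about −35 and 0 mV, and close agreement supports proton selectivity.
5. Return to pH 7.4, obtain a stable baseline at +60 mV, and apply the compound until its effect plateaus. Report I(drug)/I(baseline) against time-matched vehicle controls.
6. Repeat the step family and reversal measurement in the compound. Altered kinetics or threshold reveal gating effects, while shifted reversal suggests altered internal pH.
7. Apply 200 µM ClGBI last as a reference inhibitor, because it washes out slowly.

The results describe the expressed channel and support conclusions about tumor cells only indirectly.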